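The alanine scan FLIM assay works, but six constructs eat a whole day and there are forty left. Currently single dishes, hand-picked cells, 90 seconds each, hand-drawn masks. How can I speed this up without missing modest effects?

Move to multiwell glass-bottom plates, image several cells per field, and fit one summed decay per automatically masked cell. Whole-cell lifetimes need far fewer photons than pixel maps, so you can shorten exposures with little loss of sensitivity.

- Use a 96-well plate with saved positions and autofocus, or eight-well chambers if your stage is manual. Include wild type, donor-only and a noninteracting control in every run.
- If the mutations are in the donor-tagged protein, calculate each mutant's FRET against its own donor-only well. Even a distant substitution can shift the donor's lifetime, hiding or mimicking a modest effect.
- Try a 40x objective, 128 or 256 pixels square, and 15 to 20 seconds per field. Aim for at least 10,000 photons per cell, staying within your detector's pile-up limit.
- Segment with Cellpose or a simple threshold, checking against a few of your hand-drawn masks. Take a quick acceptor image too, because expression differences can mimic modest effects.
- Start with 20 to 30 cells per construct in each of three independent transfections, treating transfections as the replicates and shuffling well positions.

At six fields per construct, forty constructs take about 80 minutes of exposure, or roughly half a day per replicate with handling. Matching donor-only wells double that.

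First, run wild type and your weakest known hit this way. If they separate, screen the rest and retest hits and borderline cases with fresh transfections. If they don't, compare repeat images of the same cells. Noisy repeats call for longer exposures, while tight repeats mean you need more cells or transfections.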